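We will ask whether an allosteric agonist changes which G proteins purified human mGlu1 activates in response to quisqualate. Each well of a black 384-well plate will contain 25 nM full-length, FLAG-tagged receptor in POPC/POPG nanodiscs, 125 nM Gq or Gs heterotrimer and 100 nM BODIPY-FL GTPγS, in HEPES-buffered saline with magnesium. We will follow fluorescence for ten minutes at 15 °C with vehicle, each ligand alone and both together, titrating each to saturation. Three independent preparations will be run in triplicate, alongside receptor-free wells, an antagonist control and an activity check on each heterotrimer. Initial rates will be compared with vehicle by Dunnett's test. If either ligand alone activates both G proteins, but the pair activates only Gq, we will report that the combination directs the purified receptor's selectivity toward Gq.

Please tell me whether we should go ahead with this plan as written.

The proposed conclusion depends on showing that Gs activation falls when the ligands are combined, and Dunnett's test against vehicle never makes that comparison. A single ligand could narrowly reach significance while the pair narrowly misses it, with almost identical rates. With three preparations, and Gs probably the weaker partner, that is a realistic route to a false claim of selectivity. A general drop in receptor activity could produce the same pattern, because the smaller Gs response would disappear into the noise while Gq remained detectable.

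The biochemical risks are better covered. Gq exchanges nucleotide slowly and may give a modest BODIPY signal, but the heterotrimer checks and quisqualate wells should show whether there is a usable window. Intrinsic exchange by Gs, and fluorescence or direct G protein effects from a hydrophobic modulator, should appear in matched receptor-free wells. The antagonist supports receptor dependence, although a competitive one need not block an allosteric agonist. Titrating to saturation guards against mistaking a potency shift for lost coupling. The low temperature and artificial lipids limit extrapolation to cells, but the claim is properly confined to purified receptor.

The bench work can go ahead unchanged, but the decision rule should be replaced first. For each preparation, average the triplicates and calculate the vehicle-subtracted rates for Gq and Gs. Then compare the Gs-to-Gq ratio under both ligands directly with that under each ligand alone, paired by preparation and with confidence intervals. Report a shift toward Gq only if that ratio clearly falls, and describe any remaining Gs activity by its upper confidence limit, since a nonsignificant response may still be a real one.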